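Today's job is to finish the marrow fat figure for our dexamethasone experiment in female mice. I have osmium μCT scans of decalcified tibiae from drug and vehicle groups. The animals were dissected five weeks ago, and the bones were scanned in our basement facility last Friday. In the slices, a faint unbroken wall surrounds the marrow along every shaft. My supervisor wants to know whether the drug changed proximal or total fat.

My one question before measuring is whether the stained fat represents what the mice had. It would not if the proximal cortex had torn and marrow had leaked away. That can happen in bones kept for years and then flown, although nobody has shown that either factor is responsible. In that case I would have to restrict proximal and total results to intact specimens.

Ours went from dissection to scanner in weeks without leaving the building, and every wall is unbroken. There is nothing to exclude on those grounds, so the ordinary workflow applies.

I will contour the cavities with the groups masked, taking proximal marrow from the growth plate down to the tibia-fibula junction and distal marrow from there onward. One osmium threshold will serve for the whole set. Positive voxels times voxel volume gives me fat volume, and 100 times that over marrow volume gives the percentage. Then I will compare drug with vehicle using all the bones. If a tibia comes out lean, I will report it as lean.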